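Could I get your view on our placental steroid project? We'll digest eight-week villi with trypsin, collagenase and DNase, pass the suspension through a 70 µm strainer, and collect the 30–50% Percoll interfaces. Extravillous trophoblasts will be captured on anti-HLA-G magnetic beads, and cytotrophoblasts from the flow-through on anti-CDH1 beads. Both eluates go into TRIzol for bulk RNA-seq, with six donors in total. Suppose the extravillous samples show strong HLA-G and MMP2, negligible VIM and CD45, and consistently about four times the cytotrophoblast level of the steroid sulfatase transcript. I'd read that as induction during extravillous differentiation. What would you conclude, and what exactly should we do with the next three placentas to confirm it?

Strong HLA-G and MMP2 tell me extravillous cells were captured, but not what came with them. Negligible VIM and CD45 make stromal cells and leukocytes poor candidates for the extra sulfatase transcript. Consistency across six donors argues against chance, and both fractions shared the digestion, so enzyme-induced stress is a weak explanation too.

Syncytiotrophoblast is harder to exclude. It is the main placental site of steroid sulfatase expression, and it lacks both VIM and CD45. Digestion breaks it into RNA-containing fragments that can pass a 70 µm strainer and band with trophoblasts in Percoll. If these stick to beads or captured cells, the first selection could collect more than the second, and TRIzol would extract everything. Because cytotrophoblast expression is low, modest carryover could produce a fourfold difference, and the fixed selection order would reproduce it in every donor.

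The sequencing data can bear on this. If CYP19A1, CGB and PSG transcripts are enriched in the extravillous fractions and track STS, carryover becomes likely. They cannot settle it, though, because extravillous cells can express some hormone genes themselves. Repeating the isolation with qPCR or a sulfatase activity assay would inherit the same ambiguity.

I need to see which cells contain the transcript. Intact anchoring villi put cytotrophoblast, the differentiating column and syncytium side by side. Real induction should appear as more transcripts in HLA-G-positive column cells than in villous cytotrophoblasts, however bright the neighbouring syncytium is.

I consider induction unproven, with a serious risk that syncytial fragments explain the difference. Fix the next three eight-week placentas undigested, selecting villi with cell columns. Run single-molecule STS in situ hybridisation with HLA-G and CDH1 co-staining, plus hCG-beta to help exclude syncytium from the counts. Accept induction only if extravillous cells show more STS per cell than villous cytotrophoblasts in all three.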